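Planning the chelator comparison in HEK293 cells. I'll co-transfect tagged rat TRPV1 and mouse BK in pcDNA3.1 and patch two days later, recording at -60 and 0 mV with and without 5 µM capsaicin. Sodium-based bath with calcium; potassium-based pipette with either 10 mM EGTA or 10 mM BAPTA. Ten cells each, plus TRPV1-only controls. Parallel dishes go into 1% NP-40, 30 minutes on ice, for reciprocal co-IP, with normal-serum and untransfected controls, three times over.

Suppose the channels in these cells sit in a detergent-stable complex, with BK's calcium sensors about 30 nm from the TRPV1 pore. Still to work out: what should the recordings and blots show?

The recordings depend on how far calcium travels before capture. At 10 mM, that is roughly 50 to 100 nm for EGTA and 7 nm for the much faster BAPTA. At 30 nm, EGTA therefore leaves over half of the local calcium rise, while BAPTA leaves about 2%.

My main question is whether enough calcium enters, since BK needs several micromolar to open appreciably at 0 mV. With millimolar bath calcium, a rough 0.1 to 0.2 pA of calcium current per TRPV1 at -60 mV gives around 10 µM at the sensor in EGTA, against a few tenths in BAPTA. Entry falls at 0 mV, so BK activation may be partial and sag during the step, but the contrast should survive.

Expect capsaicin to evoke inward TRPV1 current at -60 mV with either chelator. At 0 mV, you should see clear outward BK current with EGTA and little or none with BAPTA. TRPV1-only cells should give almost none there, being near reversal. Each channel should co-precipitate the other, with no corresponding bands in the normal-serum or untransfected controls. Suppression by BAPTA fits a positive co-IP, because calcium can still be intercepted within a complex that wide.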